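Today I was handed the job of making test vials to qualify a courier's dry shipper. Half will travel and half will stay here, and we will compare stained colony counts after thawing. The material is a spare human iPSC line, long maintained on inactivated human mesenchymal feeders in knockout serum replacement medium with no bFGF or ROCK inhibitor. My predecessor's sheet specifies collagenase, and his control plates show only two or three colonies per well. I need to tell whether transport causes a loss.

With controls that sparse, counting noise could hide real damage. My instinct is to protect the clumps, but on these feeders without bFGF, Accutase single cells should give more colonies per vial. Most will die, yet I start with far more possible founders. I must also resist boosting the plates with bFGF, which suppresses recovery here.

I will rinse with PBS, use 1 ml of Accutase per six-well culture well at 37°C, and check dispersal at about nine minutes. Then I will pipette gently, add 4 ml of medium, strain, count and spin at 200 × g for five minutes. Each DMSO vial gets one well's worth.

The benefit is only lightly documented, so I will first try both harvests on matched wells, thawing triplicates onto fresh feeders. My readout is mean undifferentiated, alkaline phosphatase-positive colonies at day 12, divided by the fraction of a source well seeded. I will check markers and karyotype in case I have selected abnormal cells.

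The better harvest then supplies both groups, and I will report shipped yield divided by home yield.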